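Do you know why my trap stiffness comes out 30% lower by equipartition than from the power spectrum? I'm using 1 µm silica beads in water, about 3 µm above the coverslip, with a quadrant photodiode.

Most likely, drift or low-frequency noise is inflating your position variance, which lowers the equipartition stiffness while barely moving the corner frequency. Look for excess power above the low-frequency plateau, then recompute the variance in detrended windows of about one second. If the gap closes, trust the spectrum, let the laser warm up and enclose the beam.

Otherwise, suspect the photodiode calibration. It enters squared, so overestimating nanometers per volt by 20% explains the whole gap. Recalibrate on a trapped bead at your working height, ideally by oscillating the stage.

The coverslip adds about 10% to the drag, so apply Faxén's correction, although omitting it makes the spectral stiffness too low and would not explain your result.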